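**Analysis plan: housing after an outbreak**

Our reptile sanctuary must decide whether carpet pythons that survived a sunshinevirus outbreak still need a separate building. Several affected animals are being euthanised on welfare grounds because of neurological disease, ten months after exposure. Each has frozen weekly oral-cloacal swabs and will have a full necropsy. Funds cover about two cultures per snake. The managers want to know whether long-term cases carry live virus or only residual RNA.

A quick survey of brain cultures could wrongly declare these snakes noninfectious. At this stage the brain commonly has lesions yet yields no virus, even in animals that are shedding.

We will therefore rank each snake's swabs by qPCR, considering those taken months after exposure, and culture the highest. Its fluid will be vortexed, clarified, filtered at 0.45 µm and placed on viper heart cells with antibacterial and antifungal agents. The second culture will receive clarified homogenate of pooled liver and kidney. Brain will go to histology.

Cultures will be passaged weekly beside samples from uninfected snakes, inspected for syncytia and confirmed by supernatant qPCR. If both fail, we will seek funds to test another strong swab.

We will report recovery by specimen type and collection date. A swab isolate will establish infectious shedding on that date and support continued separation. Negative cultures will not clear any survivor. Evidence for this specimen order is limited, and our own figures will favour swabs because they are selected from many dates, while organs are sampled once.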